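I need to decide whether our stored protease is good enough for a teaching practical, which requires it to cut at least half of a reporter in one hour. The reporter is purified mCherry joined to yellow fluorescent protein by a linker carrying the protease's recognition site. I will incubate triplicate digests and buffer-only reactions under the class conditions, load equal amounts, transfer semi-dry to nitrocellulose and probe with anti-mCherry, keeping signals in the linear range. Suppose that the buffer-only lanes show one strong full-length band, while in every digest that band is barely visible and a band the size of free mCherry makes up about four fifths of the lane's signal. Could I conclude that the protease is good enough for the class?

A band's brightness here reflects how much mCherry-containing protein of that size reached the membrane and bound antibody. Could four fifths of the signal appear as product when less than half of the reporter had been cut?

Unequal transfer is the obvious candidate. Free mCherry is about 27 kDa and the fusion roughly twice that, so semi-dry transfer could favour the product and inflate its share. But does the conclusion depend on that share? I can instead compare the full-length band in the digests with the same band in the buffer-only lanes. That is the same protein, transferring and binding antibody in the same way, so the size bias cancels. With equal loading and linear signals, a digest that left half uncut would show a band half as strong as the control. A barely visible band is far below that, and ordinary loading or transfer variation would hardly produce such a drop in all three replicates.

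Might the reporter be falling apart without the protease? mCherry can break at its chromophore when boiled for a gel, and linkers can be clipped during storage. However, the buffer-only reactions go through the same incubation and sample preparation, and they show one strong intact band, so neither explains the loss.

Could the reporter have precipitated, or been chewed up by a contaminant? Precipitation would remove signal without creating a strong smaller band, and general degradation would tend to give a smear or little signal at all. A dominant product the size of mCherry is what linker cleavage predicts. The blot cannot identify the exact bond cut, but the class requirement does not ask for that, and the remaining fifth of the signal is too little to threaten the margin.

Yes, with that result I would be confident that the stored protease cuts well over half of the reporter in an hour under the class conditions. Go ahead as planned, and use it for the practical if the blot looks like that.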